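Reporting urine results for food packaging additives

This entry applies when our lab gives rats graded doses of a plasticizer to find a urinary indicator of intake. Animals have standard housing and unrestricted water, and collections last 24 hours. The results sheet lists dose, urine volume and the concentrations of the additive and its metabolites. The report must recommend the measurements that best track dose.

Scatter in these collections need not be mainly dilution, since absorption, metabolism and assay recovery also vary.

1. Fit concentration first, because multiplying by volume adds collection error and can worsen most analytes.
2. Fit concentration × volume separately for each analyte, using the same rats, because even polar metabolites can lose or gain merely hundredths in R².
3. Bootstrap rats within dose groups for an interval on the R² change, because those expectations rest on scant evidence.
4. Switch only for a clear gain, because small differences may be chance.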